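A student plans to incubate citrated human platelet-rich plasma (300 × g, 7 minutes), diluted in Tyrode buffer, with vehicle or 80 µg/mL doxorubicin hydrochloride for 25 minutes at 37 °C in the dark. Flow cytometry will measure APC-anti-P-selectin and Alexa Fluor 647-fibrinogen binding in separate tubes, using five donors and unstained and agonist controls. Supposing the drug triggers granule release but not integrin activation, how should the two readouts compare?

Doxorubicin should raise the APC-anti-P-selectin signal above vehicle, in both median fluorescence and percentage of positive platelets, while Alexa Fluor 647-fibrinogen binding stays near the vehicle level. A suitable agonist control should raise both.

The two probes report different events. P-selectin is stored in α-granule membranes and reaches the surface when those granules fuse with the plasma membrane. Soluble fibrinogen binds appreciably only after inside-out signalling switches integrin αIIbβ3 to its high-affinity conformation. Secretion without that switch therefore gives P-selectin-positive platelets that bind little fibrinogen. A clear agonist response in the fibrinogen tube shows that the assay can detect activation despite competition from unlabelled plasma fibrinogen.

Doxorubicin does self-associate in salt solution, which raises the question of whether aggregates could stimulate platelets by bridging them. That would require particles large enough to span and cluster receptors on neighbouring cells. At 80 µg/mL, roughly 140 µM, self-association mainly produces reversible dimers and short stacks of molecular dimensions, in equilibrium with dissolved monomer. Binding to plasma proteins and uptake into platelets lower the free concentration further. Physical crosslinking is therefore an unlikely contributor over 25 minutes and does not alter the prediction.

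The choice of labels suits the drug, since doxorubicin absorbs blue-green light and is scarcely excited by the red laser used for APC and Alexa Fluor 647. Those two labels overlap with each other, but they are measured in separate tubes.

Each readout should be compared with the same donor's vehicle sample and expressed relative to its own agonist response, because raw intensities from different probes are not comparable. Across the five donors, the expected pattern is a consistent increase in P-selectin with little or no increase in fibrinogen binding.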